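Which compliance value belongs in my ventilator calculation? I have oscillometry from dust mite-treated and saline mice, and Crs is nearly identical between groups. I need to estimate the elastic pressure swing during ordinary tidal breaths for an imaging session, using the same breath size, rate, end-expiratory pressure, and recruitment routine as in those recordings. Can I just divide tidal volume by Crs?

Using Crs is standard, and its weakness is that it describes only small breaths. After mite exposure it can look almost normal while compliance measured over the full range from degassed lungs is about 35% lower. That matters when you are asking whether the lungs have a compliance deficit.

You are predicting small breaths under the very conditions you measured, so Crs is the right quantity. Go ahead with ΔP = tidal volume/Crs for each mouse, and add end-expiratory pressure to estimate plateau pressure.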